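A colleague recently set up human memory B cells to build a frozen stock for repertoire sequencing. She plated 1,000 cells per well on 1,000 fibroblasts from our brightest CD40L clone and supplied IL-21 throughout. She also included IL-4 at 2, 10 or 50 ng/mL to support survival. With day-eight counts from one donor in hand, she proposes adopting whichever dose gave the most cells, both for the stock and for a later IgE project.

The main omission is a culture with no IL-4. Alongside CD40L feeders and IL-21, this cytokine can impair viability and expansion at just 1 ng/mL, which is below her lowest dose. Bright feeders aggravate the effect. Her best condition may therefore be well short of what IL-21 alone would deliver.

The sequencing stock requires only cells, so she should start with roughly 10 ng/mL IL-21 as the sole cytokine. The IgE project needs its own recipe. There she should expect a healthier first week on a dim clone, with IL-4 titrated from 0.1 ng/mL at plating and left out of medium changes. She should also raise the dim feeders to about 4,000 per well, as using only 1,000 can forfeit half the yield or more. The exact number matters little between 3,000 and 7,000.

Support for this advice is limited to a narrow range of non-irradiated feeders without B-cell receptor stimulation, and her sorted memory cells could behave differently. She can find out as follows.

She should combine both clones, two feeder densities, and IL-4 present or absent in a full factorial layout, with randomised replicate wells from several donors. At the planned harvest, she should collect absolute live B-cell counts and viability, plus IgE where relevant.

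After coding the levels as −1 and +1, she should model each outcome with main effects and interactions, removing those the data do not support. Writing A for IL-4 and B for brightness gives y = b0 + b1·A + b2·B + b12·A·B. The bright clone's advantage is 2(b2 + b12·A), and a negative b12 shows that IL-4 erodes it. Plots of single wells, coloured by clone and split by IL-4, should agree with the fit.

She can then optimise the important doses with a three-level Box–Behnken design, including squared terms, and verify the recipe in fresh donors before committing valuable samples.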